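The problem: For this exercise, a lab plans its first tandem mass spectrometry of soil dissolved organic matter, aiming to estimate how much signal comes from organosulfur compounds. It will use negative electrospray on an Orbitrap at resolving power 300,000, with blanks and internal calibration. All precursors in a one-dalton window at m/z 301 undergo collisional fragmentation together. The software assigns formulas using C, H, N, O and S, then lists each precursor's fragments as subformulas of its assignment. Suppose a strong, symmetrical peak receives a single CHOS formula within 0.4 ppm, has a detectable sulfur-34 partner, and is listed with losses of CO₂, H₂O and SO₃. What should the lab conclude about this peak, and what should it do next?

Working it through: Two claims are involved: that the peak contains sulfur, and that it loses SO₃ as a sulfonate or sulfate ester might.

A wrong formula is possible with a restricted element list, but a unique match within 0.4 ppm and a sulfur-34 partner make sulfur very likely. Whether the whole peak belongs to that formula is another matter, and the lab's estimate depends on it. The peak width is 301 divided by 300,000, about 1 mDa, so ions a few tenths of a millidalton apart would merge into one symmetrical peak. The match is unique only among C, H, N, O and S, while soil also holds phosphorus and halogen compounds. The sulfur-34 partner would still appear if one of those shared the peak.

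Would the fragments give it away? They would not in this list, because the software keeps only subformulas of its own assignment. A loss of HCl, HF or HPO₃ would be discarded unseen. Even the listed SO₃ loss is tentative, since every precursor in the window fragments together.

The lab should conclude that a sulfur compound is present but that its share of the peak is unknown. Next, it should subtract every measured fragment mass, including unassigned ones, from the precursor mass and match the differences within about 0.2 mDa against losses that include P, Cl and F. Decoy losses will show how often matches arise by chance. If those elements recur above that level, the peak should be flagged as possibly mixed and reassigned with them allowed, rather than counted wholly as CHOS.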